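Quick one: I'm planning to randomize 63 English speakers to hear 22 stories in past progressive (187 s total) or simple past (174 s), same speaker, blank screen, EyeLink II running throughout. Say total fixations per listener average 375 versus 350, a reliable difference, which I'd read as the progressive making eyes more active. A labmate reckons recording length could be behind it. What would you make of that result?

People keep making fixations even on a blank screen, so a total count is the fixation rate multiplied by the time you record. For length to explain your result, the extra time would need to be about as large, proportionally, as the extra fixations, and it is. The progressive recordings run about 7.5% longer and yield about 7.1% more fixations. Dividing through, 375 in 187 s and 350 in 174 s both come to about 2.01 per second. Those 13 extra seconds predict roughly 26 extra fixations, and you have 25.

Your labmate is right, and this result gives no sign that the progressive makes eyes more active. Randomizing listeners doesn't help, because the longer duration comes with the condition, and a reliable difference is what you'd expect from consistently recording one group for longer.

Make fixations per second of story your outcome, calculated for each listener, or count within equal time windows in both versions. On these numbers, I'd expect essentially no difference in rate.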